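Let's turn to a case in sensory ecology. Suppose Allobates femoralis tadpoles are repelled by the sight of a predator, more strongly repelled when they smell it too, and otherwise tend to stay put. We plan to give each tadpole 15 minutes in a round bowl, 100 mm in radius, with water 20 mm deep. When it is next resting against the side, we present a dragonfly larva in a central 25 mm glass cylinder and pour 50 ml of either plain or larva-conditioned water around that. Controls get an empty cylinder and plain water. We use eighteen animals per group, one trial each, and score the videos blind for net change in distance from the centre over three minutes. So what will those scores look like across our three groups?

We start every tadpole against the wall, already as far from the centre as it can get. A repelled animal can stay there or swim around the edge, and either scores about zero. Adding odour strengthens the urge to retreat but provides no more room. Controls tend to stay put, so they also score about zero, with perhaps a few negative values if pouring stirs them inward.

We should therefore expect all three groups to cluster near zero, despite real differences in avoidance. To reveal those differences, we need to start each tadpole at the same short distance from the cylinder, leaving it room to flee.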